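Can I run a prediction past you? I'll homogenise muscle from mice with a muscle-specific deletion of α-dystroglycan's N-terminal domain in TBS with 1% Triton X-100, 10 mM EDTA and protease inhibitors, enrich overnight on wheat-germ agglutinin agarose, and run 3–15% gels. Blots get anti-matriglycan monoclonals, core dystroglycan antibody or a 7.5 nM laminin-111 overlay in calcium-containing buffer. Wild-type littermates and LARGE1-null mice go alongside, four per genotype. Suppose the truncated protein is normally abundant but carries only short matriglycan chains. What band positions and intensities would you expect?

I start with what sets the mobility. Furin normally removes the N-terminal domain during maturation, so deleting it should not itself subtract much from mature α-dystroglycan. The shift will mainly reflect shorter matriglycan. Both the monoclonals and laminin recognise matriglycan repeats, so their signals depend on chain length as well as protein abundance, and short chains can still bind both.

Could the EDTA spoil the calcium-dependent overlay? It would have to persist on the membrane, but bead washing, electrophoresis and transfer remove it, and the overlay supplies calcium. Could wheat-germ agglutinin miss the shortened form? It binds other sialylated and GlcNAc-containing glycans on the complex, and recovers dystroglycan even without matriglycan, so I expect no large loss.

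Whole muscle also contains nerve, whose α-dystroglycan escapes the deletion and runs near 120 kDa. This could contribute to a faint matriglycan band, but is too scarce to explain an abundant, shifted core band. Assigning a very faint signal to fibres would need sarcolemmal staining or a muscle-specific dystroglycan null.

As rough positions, I expect wild type to give a strong, broad smear at 150–250 kDa with the matriglycan antibodies and laminin, and core reactivity over the same range. The deletion mutant should give a narrower band around 100–125 kDa with all three probes. Its matriglycan and laminin signals should be clearly weaker but detectable, with the monoclonals differing according to the chain length they need. Its core signal should be comparable to wild type, or look stronger because the band is compact and the epitopes more accessible. LARGE1-null muscle should give a clear core band near 90–100 kDa, overlapping or slightly below the mutant's, with essentially no matriglycan or laminin signal. If the core antibody also recognises β-dystroglycan, that should appear at about 43 kDa with similar intensity in all three genotypes.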